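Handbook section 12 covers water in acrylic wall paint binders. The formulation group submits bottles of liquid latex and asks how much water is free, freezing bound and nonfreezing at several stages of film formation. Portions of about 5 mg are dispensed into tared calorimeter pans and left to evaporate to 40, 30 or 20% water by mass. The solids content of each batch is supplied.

The signals arise because water between particles freezes near −20 °C, confined water freezes much colder, and some water never freezes. When a dried film is rewetted, water needs about a week of immersion to penetrate, and prompt scanning undercounts the bound portion. These particles have been in water since they were made, so proceed directly.

1. Seal each pan hermetically at its target mass, because further evaporation would change the stage being measured. Do not soak it, which would erase that stage.
2. Calculate dry polymer mass from the solids content. Subtract it from the sealed sample mass to obtain the total water needed for the balance.
3. Heat, cool and reheat from −60 to 60 °C at 5 °C/min to homogenize the sample.
4. Integrate the next cooling run, since heating merges the two freezable populations.
5. Divide each peak's heat by the crystallization enthalpy, recording the value because it affects the result.
6. Subtract both freezable masses from total water to find nonfreezing water. Express all three per gram of polymer so that stages can be compared.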